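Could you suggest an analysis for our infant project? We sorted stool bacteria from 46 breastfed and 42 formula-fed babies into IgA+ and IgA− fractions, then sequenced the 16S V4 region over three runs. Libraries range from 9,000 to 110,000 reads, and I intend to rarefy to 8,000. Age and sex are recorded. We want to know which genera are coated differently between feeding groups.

Before rarefying, save rel_depth = log2(IgA+ reads / IgA− reads) for every baby. This imbalance can influence coating scores even after both libraries are cut to 8,000, creating or hiding a feeding effect. The mechanism is unsettled, but subsampling cannot restore rare variants that denoising may have removed from the shallower library.

1. Plot rel_depth by feeding group and run. If the groups barely overlap, resequence or report the comparison as confounded.
2. Rarefy, and drop genera absent from at least 75% of samples in any run.
3. Add a pseudocount to the relative abundances and calculate index = −(log pos − log neg) / (log pos + log neg).
4. Test rel_depth and run by PERMANOVA on Euclidean distances, then feeding after both, permuting within runs.
5. Fit index ~ feeding + rel_depth + run + age + sex per genus, controlling the false discovery rate.
6. Bootstrap the hits and check that their directions agree across runs.

Report feeding effects with and without rel_depth, and distrust those that disappear on adjustment.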